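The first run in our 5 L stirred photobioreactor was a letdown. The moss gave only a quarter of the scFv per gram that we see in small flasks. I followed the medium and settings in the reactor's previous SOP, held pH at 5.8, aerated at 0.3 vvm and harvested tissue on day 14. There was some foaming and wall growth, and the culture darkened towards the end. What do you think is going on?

Most likely you harvested a culture past its best. Late darkening, if brown, suggests stress and lysis, releasing proteases that attack scFvs. Dark green points more towards self-shading. Next run, sample every two days from day 4, expect to harvest around days 7 to 9, and raise the light as density climbs.

Shear comes next. If you see broken, empty filaments early, stir just fast enough to keep the moss suspended.

If the scFv has a signal peptide, it may also be in the medium or foam. Blot both beside the tissue, where smaller fragments would indicate proteolysis, and use a little antifoam.

Run parallel flasks from the same inoculum in both your usual and the SOP medium, comparing by dry weight through to day 14. If the SOP flask also drops, switch medium. Start by omitting any glucose or sucrose it contains, since 1% sugar can sharply cut product over two weeks, at least with the actin5 promoter.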